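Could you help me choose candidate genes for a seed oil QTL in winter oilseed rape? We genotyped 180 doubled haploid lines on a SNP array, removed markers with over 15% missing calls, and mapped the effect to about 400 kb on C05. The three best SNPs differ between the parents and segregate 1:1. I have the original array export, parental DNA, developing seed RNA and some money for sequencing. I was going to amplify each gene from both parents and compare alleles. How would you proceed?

First establish that both parents carry this part of C05. Rapeseed can replace a C segment with a duplicate of its A homoeologue. A probe may then read A as the alternative allele, segregating perfectly where one parent has no C sequence. That explanation is inferred from limited evidence, and its frequency is unknown, so test your own interval. The first two steps matter most.

1. Sort the original export by physical position. C-specific probes within a loss would have about 50% missing calls, so your filter would have removed them. Look for neighbours failing in one parent and the same half of the lines. Your three good SNPs would not refute such a block. Score it as present or absent, and compare oil content between the groups.

2. Design primers that bind both homoeologues and flank bases distinguishing them. Expect bands from both parents, and Sanger sequence them. Double peaks at those bases indicate both copies, while A-only peaks suggest loss of C. An empty lane from C-specific primers could just be a failed reaction.

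3. If loss looks likely, obtain roughly tenfold long-read coverage of that parent. Map to a contiguous assembly, ideally from the other parent, excluding secondary alignments. Divide regional depth by the chromosome average. Replacement gives about zero over C and two over A, while simple deletion gives zero and one.

4. For a replacement, find border reads that switch subgenome. Split them into 15-mers, discard those shared by A and C, and locate each switch with the rest. Confirm both junctions by PCR and sequencing. Use one for genotyping after validating it on known heterozygotes.

5. List all lost, duplicated and interrupted genes, searching the sequence itself for unannotated homoeologues. Compare sequence and seed expression copy by copy, since total expression can rise despite a loss. Proving causality will take functional tests.

If neighbouring markers call normally and both copies have normal depth, go ahead with your allele comparison.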